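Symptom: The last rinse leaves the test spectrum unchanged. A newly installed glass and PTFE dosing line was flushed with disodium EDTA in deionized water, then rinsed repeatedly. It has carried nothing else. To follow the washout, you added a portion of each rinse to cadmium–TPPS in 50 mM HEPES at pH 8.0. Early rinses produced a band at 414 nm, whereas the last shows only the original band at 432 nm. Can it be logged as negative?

Overlay the last rinse on a blank made with the same volume of clean water and read after the same waiting time. If there is neither a rise at 414 nm nor a fall at 432 nm, log it as having no detectable chelator. The early rinses already show that the reagent gives up its cadmium when EDTA is present.

An absent 414 nm band is misleading when a sample contains protein. Protein can hold the liberated TPPS and push its absorbance to longer wavelengths, where it passes for the cadmium complex, and such samples must be retested with 0.1% SDS. This line is new and has seen only EDTA and water. There is no protein to hold the dye, so the ordinary reading applies and no detergent is needed.

Word the entry as a qualitative result. Any surplus cadmium in the reagent can take up a little EDTA without dye being released. If the line must meet a numerical residue limit, measure that with a quantitative assay.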